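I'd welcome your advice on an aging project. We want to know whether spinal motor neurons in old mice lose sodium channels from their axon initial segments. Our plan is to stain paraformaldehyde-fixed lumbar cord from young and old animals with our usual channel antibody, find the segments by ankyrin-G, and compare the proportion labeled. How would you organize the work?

Build a second staining protocol into the comparison. In Purkinje cells, mutants can look short of channel-positive segments with one stain yet almost fully labeled with another, so watch for that in cord.

Test paraformaldehyde and glyoxal with two antibodies, taking glyoxal plus the new antibody as your first candidate. Use three or more mice per age and fixative, keep ankyrin-G throughout, and score blind. Measure unsaturated intensity too, as matching proportions do not demonstrate matching levels. Claim fewer labeled segments only if the decline repeats under another protocol that labels nearly all young segments.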